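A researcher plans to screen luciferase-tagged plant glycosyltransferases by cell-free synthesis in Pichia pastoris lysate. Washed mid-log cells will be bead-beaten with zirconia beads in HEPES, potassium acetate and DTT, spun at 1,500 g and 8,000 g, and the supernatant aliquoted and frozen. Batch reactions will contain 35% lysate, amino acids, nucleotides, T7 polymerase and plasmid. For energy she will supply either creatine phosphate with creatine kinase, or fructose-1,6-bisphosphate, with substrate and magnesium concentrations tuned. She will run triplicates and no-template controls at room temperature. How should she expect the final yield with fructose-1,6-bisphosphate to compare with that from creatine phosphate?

Final batch yield depends on how long ATP stays high enough for translation and how quickly inhibitory products accumulate. Creatine phosphate is the customary choice for eukaryotic lysates because it comes with its own enzyme, whereas fructose-1,6-bisphosphate needs a working pathway. The comparison therefore turns on what this particular preparation retains.

Start with enzymes and cofactors. Spinning at 8,000 g leaves the soluble glycolytic enzymes in the supernatant, and there is no dialysis or gel filtration to remove NAD or thiamine pyrophosphate. They are diluted at 35% lysate, but act catalytically. Pichia's preference for respiration might seem an obstacle, yet it has pyruvate decarboxylase and alcohol dehydrogenase to recycle NADH, and this substrate enters below both sugar uptake and phosphofructokinase. Glycolytic ATP production is therefore plausible.

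Next consider waste. Such gentle clarification also leaves membrane vesicles, ATPases and phosphatases, so much of the ATP will be spent outside translation. Creatine phosphate supplies one ATP per molecule and ultimately releases one phosphate for each. Under heavy drain it runs out early, while the phosphate ties up magnesium. Fructose-1,6-bisphosphate can supply four ATP per molecule with a net release of two phosphates, giving twice the energy for the same phosphate burden. Tuning the starting magnesium corrects for initial chelation by either substrate, but cannot cancel a burden that grows during the reaction.

Finally, fermentation can acidify the mixture, although HEPES and conversion of pyruvate to ethanol should limit this. The larger remaining risk is that diluted NAD makes glycolysis too slow to keep pace with the drain, which would reverse the ranking.

She should expect fructose-1,6-bisphosphate to start more slowly, run longer and finish with a yield at least comparable to creatine phosphate, and probably higher. Confidence in that direction is moderate, and the size of the advantage cannot be calculated from these details. If her luciferase uses ATP, she should read diluted samples in excess ATP so that leftover energy is not mistaken for protein.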